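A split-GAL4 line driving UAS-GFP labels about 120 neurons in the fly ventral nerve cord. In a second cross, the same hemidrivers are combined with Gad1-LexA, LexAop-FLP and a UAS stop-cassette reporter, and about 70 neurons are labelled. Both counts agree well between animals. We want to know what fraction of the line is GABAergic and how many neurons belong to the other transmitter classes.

These counts arise through different routes. A parent cell is counted when its ordinary reporter is detectable. An intersection cell is counted when FLP has removed a cassette and a different reporter, in a different genotype, is detectable. Nothing guarantees that a cell passing the second test would pass the first.

Let P be the parent count and I the intersection count. Write I = S + X, where S cells lie inside the counted parent pattern and X lie outside. Then:

I/P = S/P + X/P

P − I = (P − S) − X

Every outside cell inflates the fraction and shrinks the remainder. Thus "58% GABAergic" and "50 remaining" both require X to be negligible, which replication cannot establish. X can be large, with transmitter intersections summing to nearly twice their parent. The evidence is thin and the cause unsettled, so test the line itself.

1. Count the parent and the cholinergic, GABAergic and glutamatergic intersections under matched conditions. One intersection being smaller than P does not demonstrate nesting.
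2. Sum the three. Nested, exclusive classes cannot exceed P, so an excess beyond counting error means overlap, outside cells or both. Equality is inconclusive because missed cells can offset extra ones.
3. Stain for GABA to measure purity in the GABAergic intersection and overlap in the others. If exclusive classes still exceed P, suspect outside labelling. Multiplying I by purity does not remove X, since outside cells can contain GABA too.
4. Compare positions, projections and brightness, and check for leak without FLP or one hemidriver.
5. Stain the parent genotype itself. In each animal, divide the number of cells positive for both GFP and GABA by all GFP-positive cells. Use in situ hybridisation for ChAT and VGlut, whose antibodies label somata poorly.

The last step matters most because it makes X zero by construction. Without it, report each count with its genotype, spread and sample size, and give no fraction or remainder.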